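To a microbiologist, keeping the selection antibiotic in an assay seems plain good practice. Gentamicin, however, can throw Congo red out of solution, probably through charge pairing. Since polysaccharide is estimated from how much of that dye disappears, the precipitate is scored as bacterial product.

An immunologist might just as readily take a positive qPCR to mean that a cell makes an antigen. But the usual reaction cannot distinguish coding RNA from its opposite strand, which may explain why one tissue-restricted transgene appears across several thymic cell types. Both assays measure a wider category than their labels suggest, which is worth remembering when you book a project with us.

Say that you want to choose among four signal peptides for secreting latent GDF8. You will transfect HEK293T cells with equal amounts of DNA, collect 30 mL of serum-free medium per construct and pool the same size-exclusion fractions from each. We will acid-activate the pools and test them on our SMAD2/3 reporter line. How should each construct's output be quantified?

The wider category here is everything that stimulates SMAD2/3, and all of it enters the reading. The reporter confuses related ligands as qPCR confuses strands, while acid is the innocent-looking additive. It can make these pools signal independently of GDF8, possibly by unmasking host latent TGFβ. Poor constructs would be flattered most, shrinking the winner's apparent advantage. Untreated wells, dose responses and standards can all fail to reveal this.

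As with the RNA strands, you need a measurement that tells the contributors apart. Ask for non-saturating dilutions with and without 100 nM GASP1, the selective GDF8/GDF11 antagonist. We convert each to mature GDF8 equivalents and compare constructs by the amount blocked. Prepare a fifth pool from 30 mL of empty-vector medium, which should match the resistant activity after the same hour at pH 2.5 and neutralization. Reserve some of every pool unacidified, so that we can check your choice on cells with and without the activating protease TLL2.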